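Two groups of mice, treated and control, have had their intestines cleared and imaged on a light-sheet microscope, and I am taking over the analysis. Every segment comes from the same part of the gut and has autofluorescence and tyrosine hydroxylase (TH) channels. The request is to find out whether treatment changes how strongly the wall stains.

I can't trust an untorn appearance. Gut stripped of outer muscle and myenteric plexus loses signal, yet can pass inspection by eye and almost pass in micrographs. Working blind, I'll start by rotating a 3D surface reconstruction of both channels, restricting measurement to wall whose myenteric and submucosal plexuses are both unbroken. Outlining with TH hidden can leave bright incoming axon bundles, so I'll turn it on and trim them off. My readout is summed TH per remaining volume. Since the size of these biases is unknown, I'll also measure without trimming.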